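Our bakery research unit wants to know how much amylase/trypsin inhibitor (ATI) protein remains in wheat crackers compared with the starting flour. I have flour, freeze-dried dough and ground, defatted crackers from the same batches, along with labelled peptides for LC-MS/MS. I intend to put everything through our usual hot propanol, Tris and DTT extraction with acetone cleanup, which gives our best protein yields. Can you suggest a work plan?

Choose the extraction by measuring the ATIs themselves, since protein yield is dominated by gluten. For flour, gentle ammonium bicarbonate is likely to deliver more total ATI. Your routine tends to under-recover 0.19, 0.53 and WASI and offers little benefit for CM types, so your baseline could be too low. However, laboratories differ even on flour, and baking changes solubility, so the order could reverse in crackers.

Split replicates of all three materials between your routine and this alternative. Treat 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8, allowing 30 minutes each at room temperature. Evaporate the pooled supernatants under vacuum and redissolve in 1:1 Tris (pH 8.5) and 1-propanol. Add standards, then reduce, alkylate, dry and trypsinise overnight. Each ATI's content in mg/g equals total extracted nanomoles times kDa over sample milligrams.

Compare the routes inhibitor by inhibitor, and analyse re-extracted residues and acetone supernatants too. Then use one route throughout. Report extractable ATI, because a fall after baking may partly reflect poorer recovery.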